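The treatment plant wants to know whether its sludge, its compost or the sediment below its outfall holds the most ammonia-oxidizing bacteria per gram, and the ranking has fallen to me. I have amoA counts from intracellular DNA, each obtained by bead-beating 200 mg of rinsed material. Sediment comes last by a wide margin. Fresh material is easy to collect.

Last place could reflect extraction. Beating sediment particles can sacrifice more DNA than their attached bacteria provide, even at this load, whereas sludge and compost often benefit from retaining solids. This varies between laboratories, so I must check before ranking.

I'll add known numbers of gram-positive and gram-negative cells to replicates of each material, wash cells off, and lyse cells, solids and both combined. Wherever the combination trails cells alone, I'll re-extract with solids kept apart. Then I'll see whether the amoA gap exceeds what differences in recovery could explain.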